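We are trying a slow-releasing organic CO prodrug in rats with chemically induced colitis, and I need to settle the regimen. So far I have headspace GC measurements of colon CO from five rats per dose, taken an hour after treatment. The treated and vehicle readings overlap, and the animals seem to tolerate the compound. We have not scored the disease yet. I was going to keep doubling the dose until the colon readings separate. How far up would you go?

Hold off on doubling, because your present doses may already work. Headspace GC includes the CO that the colon contains naturally, and variation in that pool can swamp a small, passing addition. Forcing a visible rise could take you well beyond the useful dose.

1. Run a colitis pilot with your current doses and a lower one. Pair each with an equimolar dose of the CO-depleted product, which controls for the rest of the molecule.
2. Specify one main outcome, such as blinded histology score, and the smallest worthwhile improvement before starting.
3. Test schedules side by side at the same weekly total, monitoring clinical condition and carboxyhemoglobin.
4. Keep the lowest tolerated regimen that improves on its control by a worthwhile amount, with a 95% interval excluding zero.

The evidence behind this advice is limited and comes from mice, so check the scatter in your own vehicle colons. You need about 16×(SD/difference)² rats per group, or 64 to detect half a standard deviation. Report colon CO, but give it a role in dosing only if it proves to track healing.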